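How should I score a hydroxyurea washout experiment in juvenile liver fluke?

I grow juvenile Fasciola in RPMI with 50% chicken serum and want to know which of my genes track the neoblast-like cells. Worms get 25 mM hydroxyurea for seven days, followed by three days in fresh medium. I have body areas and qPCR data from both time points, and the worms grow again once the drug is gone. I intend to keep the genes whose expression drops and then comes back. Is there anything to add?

Your expression values come from whole worms, so a neoblast transcript largely reflects how much of each worm consists of those cells. Hydroxyurea blocks DNA synthesis and leaves roughly a seventh of the usual number of EdU-labelled nuclei under continuous labelling. Three days after your regimen ends, expect the body to be growing while labelled nuclei remain scarce. A true neoblast transcript should therefore still be low, and your rule would discard it.

Do this instead.

1. Collect treated worms and untreated worms of the same age on days seven and ten. Replace the hydroxyurea daily, as it is unstable in solution.
2. Give all groups the same EdU schedule. Continuous labelling at 500 µM also marks descendants, so use a final 24-hour pulse in separate worms to measure current proliferation.
3. Assay nanos and argonaute alongside your genes. For every readout, calculate treated value divided by age-matched untreated value. Use the markers to judge how far a transcript should drop, because mRNA need not scale with EdU counts.
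4. Keep genes that fall with the markers and remain low while the markers and EdU remain low. A gene that returns alone more likely reflects growth or relief from drug stress.
5. If you want rebound as a criterion, pilot lower doses, shorter exposures and longer washouts. Take the mildest treatment that suppresses labelling, and confirm that labelling returns. Growth slows from about 10 mM, but that dose is not known to be reversible.
6. Cross-check with seven days of serum-free culture, which should leave about a fifth as many labelled nuclei and lower marker expression. Then confirm specificity by in situ co-localisation.

The evidence is limited to this regimen and a three-day washout. Cell death is unproven, and the transcript behaviour is inferred from cell counts. If EdU labelling recovers in your worms, expect the transcript to recover too.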